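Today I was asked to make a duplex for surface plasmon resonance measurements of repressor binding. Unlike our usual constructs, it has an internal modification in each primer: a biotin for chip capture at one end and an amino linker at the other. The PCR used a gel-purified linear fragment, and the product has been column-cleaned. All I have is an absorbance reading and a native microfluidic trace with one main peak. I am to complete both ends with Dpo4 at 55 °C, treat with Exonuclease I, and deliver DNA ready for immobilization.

The first thing I need to know is whether primers remain, and neither measurement settles that. A native trace can miss short single strands, and columns can let primers through.

It matters because Dpo4 keeps working at 37 °C. Once I cool the fill-in for digestion, leftover primers could pair over a few bases and be extended into dimers. Exonuclease I attacks only single strands, so whatever Dpo4 reaches first may stay in my sample. Biotinylated dimers would then take up chip sites and be counted as immobilized target.

My order of work will be this:

1. I'll examine the PCR product by denaturing PAGE with SYBR Gold.
2. If I see primer, or can't run the gel, I'll column-purify the moment the 55 °C incubation ends. Getting rid of polymerase and dNTPs is what protects the prep, and a short heat step won't disable a thermostable enzyme. I'll add ThermoPol buffer to the eluate at 1X. Only if primer is undetectable will I digest in the original mixture.
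3. After setting some aside, I'll add Thermolabile Exonuclease I at 0.5 µl per 100 µl of cooled sample and give it 4 minutes at 37 °C.
4. I'll park the tube on ice while the block climbs to 80 °C, then inactivate for 1 minute.
5. I'll finish on a column, washing twice and eluting with 10 mM Tris-HCl, pH 8.0. I can't rely on this column to remove dimers.
6. I'll run undigested and digested material side by side on both native and denaturing gels.

I want full-length duplex with no primer and nothing new below it. If an intermediate band appears, I'll gel-purify or start over with the extra column, as more nuclease is unlikely to clear it.

The basis for this is one lab's qualitative experience, and the risk probably varies with primer concentration and complementarity, so my own gels decide what goes on the chip. Had the PCR started from plasmid, I would need gel extraction regardless.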